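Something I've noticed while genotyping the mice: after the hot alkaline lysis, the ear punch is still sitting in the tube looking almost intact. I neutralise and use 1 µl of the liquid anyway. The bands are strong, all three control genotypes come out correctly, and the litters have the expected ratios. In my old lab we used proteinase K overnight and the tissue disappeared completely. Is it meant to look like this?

Yes, that's exactly how it should look. Hot alkali releases enough DNA for PCR while leaving much of the collagen, cartilage and hair in place, whereas proteinase K digests the proteins holding the tissue together. Strong bands, correct controls and the expected ratios show that your preps are working, so there's no need to heat them longer.

Keep taking your 1 µl from the liquid, with a quick spin if debris gets into the tip. The punch can stay in the tube, and neutralised lysates keep for weeks at 4°C, or longer at −20°C.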